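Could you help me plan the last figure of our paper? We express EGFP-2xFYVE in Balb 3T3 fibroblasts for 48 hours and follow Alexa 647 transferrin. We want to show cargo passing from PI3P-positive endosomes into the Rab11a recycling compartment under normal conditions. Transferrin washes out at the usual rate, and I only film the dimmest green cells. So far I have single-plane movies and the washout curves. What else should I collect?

First establish whether those cells still have the compartment. By sequestering PI3P, 2xFYVE can mimic Vps34 inhibition and scatter Rab11a. Washout stays normal, apparently because early endosomes return transferrin directly, and dim cells can also lose central accumulation.

1. Prepare EGFP-only and double C215S controls, and score untransfected neighbours too. All should retain the cluster.
2. After 45 minutes of transferrin loading, stain Rab11a, Rab5 and γ-tubulin across parallel coverslips. Take stacks, since about one normal cell in five has its cluster beneath the nucleus.
3. Measure the share of background-corrected Rab11a beside the nucleus, beneath it and in the periphery. Define the first zone as a 90-degree sector facing the centrosome and extending half a nuclear diameter.
4. Plot those shares, and transferrin's 3D Manders overlap with each Rab, against EGFP brightness. The dispersal is known mostly qualitatively, so you must find out whether any level is harmless.

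Expect transferrin in swollen endosomes carrying the probe and Rab5, largely apart from Rab11a. Build the figure of normal traffic from probe-free cells, fixed and stained for endogenous EEA1.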